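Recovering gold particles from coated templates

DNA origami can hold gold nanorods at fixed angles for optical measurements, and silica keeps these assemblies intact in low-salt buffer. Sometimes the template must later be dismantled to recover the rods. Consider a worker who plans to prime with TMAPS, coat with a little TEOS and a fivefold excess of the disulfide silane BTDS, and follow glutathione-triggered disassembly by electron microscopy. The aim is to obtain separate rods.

Such a shell may never release them. The proportions in the tube do not fix the proportions on the DNA, and a small amount of TEOS can make the whole coating resistant. The likely cause is that TEOS forms a continuous, uncleavable network ahead of the bulkier silane.

A removable shell is therefore grown without TEOS, using more precursor for longer. The moles of silane required equal origami concentration × volume × nucleobases per origami × molar excess. At 50 nM origami, begin with sixfold TMAPS, follow with 125-fold undiluted BTDS, and rotate for four days. Ordinary TEOS growth needs only a 15-fold excess and six hours. Increase the BTDS dose and time if protection is incomplete.

To validate the shell, treat samples for three hours with or without fresh 10 mM glutathione, wash, and expose them to magnesium-free Tris-acetate-EDTA for at least three hours. Include bare and TEOS-coated assemblies. Only bare and reduced BTDS templates should disintegrate. Findings on blends are limited and vary by laboratory, so test any blend on the gold-bearing structure itself.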